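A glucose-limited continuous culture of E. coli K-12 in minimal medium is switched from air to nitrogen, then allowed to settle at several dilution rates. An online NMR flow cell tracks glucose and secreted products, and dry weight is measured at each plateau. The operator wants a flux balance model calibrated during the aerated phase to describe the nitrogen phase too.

At each plateau, growth rate μ equals dilution rate, and ATP production equals consumption. Let P be production inferred from the measured rates, and let bμ be the model's explicit biosynthetic cost. Fitted maintenance is then

J = P − bμ = NGAM + GAM × μ.

Any overestimate of respiratory ATP yield enters P and therefore J. Merely closing oxygen removes that supposed income while leaving the expense. Fast aerobic growth gives J near 70 mmol/gDW/h, although respiratory efficiency probably explains only part of the excess. Fermentation, whose yields are well established, gives about 20 with little dependence on μ.

It follows that J must be derived afresh. Close oxygen, clear the old maintenance, fix measured growth and succinate secretion, and find the J that makes minimum glucose uptake match each plateau. Fit both coefficients freely. Assign the intercept, NGAM, to the maintenance bound and the slope, GAM, to balanced ATP hydrolysis in the biomass reaction.

Not every laboratory finds this pattern, so test it against withheld acetate, ethanol and formate rates.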